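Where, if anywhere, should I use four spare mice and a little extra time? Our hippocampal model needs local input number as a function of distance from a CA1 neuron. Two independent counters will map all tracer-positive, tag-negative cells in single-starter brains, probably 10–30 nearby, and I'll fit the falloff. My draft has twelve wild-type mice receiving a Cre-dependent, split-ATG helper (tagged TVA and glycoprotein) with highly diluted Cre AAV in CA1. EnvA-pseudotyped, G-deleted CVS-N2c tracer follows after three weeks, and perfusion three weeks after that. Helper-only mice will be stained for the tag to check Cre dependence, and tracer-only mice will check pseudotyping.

With only 10 to 30 nearby cells per brain, five false inputs would matter, especially if they clustered around the injection. They would produce a smooth decline with distance that both counters would agree on and the model would happily fit. So I am looking for a way that a cell could become tracer-positive and tag-negative without contacting the starter.

Tracer-only mice will expose virus that enters without TVA. Helper-only mice will expose enough Cre-independent expression to stain. Both could be clean while helper-bearing cells make a trace of TVA, because EnvA-mediated entry needs far less receptor than an antibody needs to detect it. Those cells would be infected directly and scored as inputs, with a distribution reflecting the spread of the injections. Neither control puts helper and tracer together.

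The split-ATG design makes this less likely, since the unrecombined cassette lacks its intended start codon in the right position. It does not guarantee zero receptor, though, as rare rearranged genomes or alternative initiation could supply a little. Diluting Cre does nothing to reduce that background, and with a single starter there is very little true signal to outweigh it.

I also wonder about a second starter dying before perfusion and leaving its inputs behind. Three weeks makes that a risk, but CVS-N2c is comparatively slow to kill neurons, and four earlier brains with variable starter numbers would hardly measure the loss. More experimental mice would add perhaps one or two single-starter brains, while leaving any bias intact. Direct infection is something four animals can usefully test.

I would give all four the helper without Cre, then the tracer, matching the experimental lots, doses, coordinates and intervals, and have them counted blind. I would spend the extra time running them first. If tracer-positive, tag-negative cells are essentially absent, the twelve proceed as drafted. If there are more than about one or two per brain, I would lower the helper dose or replace the preparation, and retest before committing the main cohort.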